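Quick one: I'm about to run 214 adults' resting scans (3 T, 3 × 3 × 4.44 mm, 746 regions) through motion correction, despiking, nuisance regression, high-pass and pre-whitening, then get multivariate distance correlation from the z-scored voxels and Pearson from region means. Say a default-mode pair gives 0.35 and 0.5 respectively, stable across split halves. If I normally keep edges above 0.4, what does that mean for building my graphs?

Let's put the two numbers on their own scales first. Even for a simple Gaussian pair, a Pearson correlation of 0.5 corresponds to a distance correlation of roughly 0.45. The multivariate version also responds to within-region patterns and discards the sign, so we shouldn't expect the values to match.

Could independent voxel noise be dragging it down, since we never average? When we compute distances, we sum squared differences across voxels, so shared fluctuations accumulate while independent noise partly evens out. Suppose we have 30 voxels sharing 30% of their variance. The shared component then has a variance of about 10, against 0.7 for each noise direction, and we lose very roughly a tenth of the distance correlation. Substantial suppression would need tiny or barely coherent regions. With voxels this large, that is unlikely to be typical.

We should also check the centring. Ordinary double-centring adds a positive baseline that varies with voxel count, and split halves would reproduce it. U-centring removes that bias, so we should use it and note whether the software reports the squared quantity or its root.

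For the graphs, a 0.4 cutoff would keep this edge under Pearson and drop it under distance correlation, without showing that the connection is weaker or the method worse. We should rank edges within each measure and compare graphs at matched densities, say 5%, 10% and 15%, handling negative Pearson edges consistently. This pair stays or goes according to its rank, and your usual 0.4 doesn't carry over.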